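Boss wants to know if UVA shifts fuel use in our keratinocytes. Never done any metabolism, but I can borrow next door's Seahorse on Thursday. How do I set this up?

Start with a Mito Stress Test on sham and UVA-treated cells. It shows whether they shift between respiration (OCR) and glycolysis (roughly, ECAR). Ask next door which model they have and whether they can spare a plate, cartridge and reagents.

For a 96-well machine, seed about 15,000 cells per well on Tuesday, leaving the corners cell-free. On Wednesday, irradiate in PBS, since medium generates peroxide under UVA, then refeed. Use your usual dose, or try 2.5, 5 and 10 J/cm², with at least six wells each and foil-covered shams. Hydrate the cartridge overnight at 37°C without CO2, and have the instrument left on.

On Thursday, wash into 180 µl of XF DMEM, pH 7.4, with 10 mM glucose, 1 mM pyruvate and 2 mM glutamine. Incubate for 45 to 60 minutes without CO2 while you load and calibrate the cartridge. Using the default programme, inject oligomycin (1.5 µM final), FCCP (1 µM) and rotenone/antimycin A (0.5 µM each). Try 0.5 to 2 µM FCCP in spare wells, as the optimum varies.

Normalise to Hoechst cell counts afterwards, or UVA killing will look like reduced metabolism. Lower OCR with higher ECAR suggests a glycolytic shift, which you should confirm in three independent runs. If your boss means glucose versus fat versus glutamine, follow up with the Substrate Oxidation Stress Tests, which block each in turn.

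Steady or higher OCR can hide a fuel shift, since oxidants can inhibit pyruvate dehydrogenase while glutamine keeps respiration up. Evidence is mixed and may not extend to UVA, so check by giving spare sham and UVA wells the glutaminase inhibitor BPTES (3 µM) an hour before the run. A bigger OCR drop in UVA wells suggests greater reliance on glutamine.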